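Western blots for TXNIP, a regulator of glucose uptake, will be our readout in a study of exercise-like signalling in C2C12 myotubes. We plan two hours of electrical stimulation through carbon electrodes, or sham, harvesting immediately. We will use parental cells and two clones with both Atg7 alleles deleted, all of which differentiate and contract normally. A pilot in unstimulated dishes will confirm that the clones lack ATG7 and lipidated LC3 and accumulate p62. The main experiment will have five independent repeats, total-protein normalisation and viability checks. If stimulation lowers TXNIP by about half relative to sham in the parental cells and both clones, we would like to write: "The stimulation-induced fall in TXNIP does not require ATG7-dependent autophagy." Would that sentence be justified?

The proposed sentence claims that the fall can occur without ATG7-dependent autophagy, so the first question is whether that pathway is truly absent during stimulation. The pilot uses unstimulated dishes, which would be a weakness with a partial knockdown or an inhibitor. Here both alleles are deleted, and stimulation cannot restore a missing enzyme. Loss of ATG7 and lipidated LC3, with p62 accumulation, would be sufficient confirmation.

The blot registers how much TXNIP is in the lysate, so I next considered whether something else could halve the band. Cell damage and unequal loading are addressed by the viability checks and total-protein normalisation. Basal TXNIP, or its trapping in p62 aggregates, might differ in the clones, but each line is compared with its own sham, which shares those features. A clonal peculiarity is unlikely to reproduce the parental response in two clones over five repeats, and normal differentiation and contraction indicate a comparable stimulus.

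The fall could reflect reduced synthesis, proteasomal degradation or an ATG7-independent lysosomal route. The blot cannot distinguish these, but all are compatible with the sentence. The clones might even have compensated with a route that parental cells use less. That would undermine a claim that autophagy normally contributes nothing, but it would still show that the pathway is not required. Likewise, any electrochemical contribution from the electrodes would bear on how exercise-like the response is, whereas the sentence says only that it is induced by stimulation.

Finally, the inference rests on a positive observation, a substantial fall in cells lacking the pathway, and does not depend on a nonsignificant difference between genotypes. If the pilot and main experiment turn out as described, the sentence is justified as written, and the study should proceed as planned.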